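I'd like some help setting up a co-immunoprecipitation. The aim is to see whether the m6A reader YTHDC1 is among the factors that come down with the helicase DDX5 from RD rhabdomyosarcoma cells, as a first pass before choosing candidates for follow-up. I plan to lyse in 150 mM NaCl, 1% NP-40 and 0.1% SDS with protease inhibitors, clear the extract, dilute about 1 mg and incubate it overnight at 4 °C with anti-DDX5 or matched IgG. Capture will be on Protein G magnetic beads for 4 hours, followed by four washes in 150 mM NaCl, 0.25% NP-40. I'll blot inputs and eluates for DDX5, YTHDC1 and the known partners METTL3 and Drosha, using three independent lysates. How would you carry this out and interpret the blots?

The specific and control precipitations share lysate, beads and washes, so nonspecific sticking should largely cancel. One difference does not: anti-DDX5 collects DDX5-bound RNA, which could carry YTHDC1 with it. Such bridging is plausible in these mild washes and could account for much of the signal. However, the question is whether YTHDC1 comes down with DDX5, and membership of a shared ribonucleoprotein complex still qualifies it as a candidate. Bridging would overturn only a claim of protein-mediated binding.

Extraction also deserves a check because both proteins are nuclear. This buffer should release a workable fraction, and clear input bands will confirm that it has.

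The plan is suitable as it stands. Keep everything cold, use equal antibody masses and run roughly 2–5% input beside the eluates. A light-chain-specific secondary helps keep heavy-chain signal away from DDX5 and METTL3, both near 70 kDa. YTHDC1 enrichment over IgG across the three lysates, with good DDX5 recovery, means that it co-precipitates and merits follow-up. Its absence despite a clear input and recovery of METTL3 and Drosha means no detectable association under these conditions, whereas loss of those partners too makes the result uninformative. RNase treatment and reciprocal precipitation can then characterise a positive hit.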